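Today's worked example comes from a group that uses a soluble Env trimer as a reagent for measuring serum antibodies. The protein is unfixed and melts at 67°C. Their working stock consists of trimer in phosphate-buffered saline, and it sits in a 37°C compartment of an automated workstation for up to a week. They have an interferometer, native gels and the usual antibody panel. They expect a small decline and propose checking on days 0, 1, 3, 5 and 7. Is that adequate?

Before answering, recall when a schedule like this fails. In roughly 20% carbomer-lecithin at body temperature, even a thermostable, unfixed trimer can lose all detectable binding within three days. The apex and the CD4-binding site go together, and you need samples within hours to see the decline. Saponin complexes are gentler, leaving about half after a week.

Now look at what is in this tube. It holds protein and saline. There is no adjuvant to drive that loss, so the group's expectation is reasonable. A trimer this stable should keep roughly nine tenths of its binding for a week, and we can go ahead with their schedule.

First, divide one batch into sealed aliquots so that evaporation does not change the concentration. Measure the untreated starting material, and choose a dilution at which response is proportional to concentration.

Second, hold the aliquots at 37°C and test duplicates on days 1, 3, 5 and 7, keeping the dilution, antibody loading and reading time constant. Subtract a buffer blank each time.

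Third, use a quaternary-specific antibody and one that recognizes both monomer and trimer. For each, retention is 100 times the response on that day divided by its untreated starting response. Also measure an antibody that binds only open forms, and report that response directly, since it starts near zero.

Fourth, run a native gel alongside. You are looking for a single trimer band of about the same intensity throughout.

Finally, compare the day-seven values with the tolerance the serum assay requires. Trimers differ, which is why we measure this one. If both retentions pass, open-form binding stays low and the band is intact, approve the stock for a week's use. Nothing here calls for sampling every few hours or for cross-linking, which could itself weaken the apex binding they want to measure.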